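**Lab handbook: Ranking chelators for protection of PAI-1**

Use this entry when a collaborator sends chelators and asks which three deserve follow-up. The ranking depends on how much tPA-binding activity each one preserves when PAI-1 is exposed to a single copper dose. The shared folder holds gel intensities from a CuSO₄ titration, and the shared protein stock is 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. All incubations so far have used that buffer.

The usual approach keeps storage buffer throughout, but its ammonium sulfate suppresses copper inactivation, leaving chelators little to prevent.

1. Hold PAI-1 cold in 250 mM salt, because this slows latency.
2. Dilute to 100 mM just before adding copper. The 30-minute midpoint at 37 °C is roughly 150 µM there, against over 1000 µM in storage buffer.
3. Retitrate against incubated copper-free controls before choosing the dose, since these estimates are provisional and recovery after dilution needs checking.
4. Count each chelator's accompanying salt, because extra ammonium sulfate can imitate protection.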